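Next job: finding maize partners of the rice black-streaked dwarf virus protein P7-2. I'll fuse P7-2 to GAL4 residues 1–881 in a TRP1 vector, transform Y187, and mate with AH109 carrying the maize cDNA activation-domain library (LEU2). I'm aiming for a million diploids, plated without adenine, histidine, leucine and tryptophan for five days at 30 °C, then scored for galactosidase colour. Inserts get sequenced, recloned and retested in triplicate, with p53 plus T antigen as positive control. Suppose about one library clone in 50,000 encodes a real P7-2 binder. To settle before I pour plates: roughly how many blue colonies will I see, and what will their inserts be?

One clone in 50,000 among a million diploids would give about 20 true positives, provided the reporters stay off until bait and prey bind. Could the bait turn them on alone? That depends on which part of GAL4 it carries. The DNA-binding domain used for baits is residues 1–147. Residues 1–881 are the whole protein, including the strong activation domain at about 768–881. My bait would therefore be a complete transcription factor, able to drive ADE2, HIS3 and the galactosidase reporters without any prey.

Every diploid inherits that bait, so nearly all should grow and turn blue. Retesting in triplicate would reproduce the false positives, and p53 plus T antigen would work normally without revealing the fault. Adding 3-aminotriazole is no practical rescue for activation this strong.

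I need to rebuild the bait on GAL4 1–147, for example in pGBKT7, and confirm that it is expressed. Before screening, it must give no growth or colour on the selective medium when paired with empty prey vector. Later hits should also be tested against empty bait vector.

As designed, I would get on the order of a million blue colonies, probably merging into lawns. Their inserts would be an essentially random sample of the maize library, dominated by abundant transcripts, with the 20 or so real binders indistinguishable from the rest.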